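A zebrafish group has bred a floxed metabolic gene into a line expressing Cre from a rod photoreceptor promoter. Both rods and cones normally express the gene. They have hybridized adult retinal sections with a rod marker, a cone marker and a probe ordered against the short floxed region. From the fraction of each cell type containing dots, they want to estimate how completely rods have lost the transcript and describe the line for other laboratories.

Start with how a cell comes to be counted. A normally expressing cell scores positive with probability a, measured in Cre-negative siblings. A cell lacking intact transcript scores positive with probability b, measured in germline nulls, if viable. Stray dots and probe binding to retained exons can make b substantial.

If a share s still expresses normally, the positive fraction is p = sa + (1 − s)b. Rearranging gives s = (p − b) / (a − b).

Simply dividing rod positivity by cone positivity assumes that b is zero and that cones are unaffected. However, excision records every past episode of Cre activity, including any in shared progenitors. Neighbors can also lose expression indirectly. In mice, GENSAT Drd1-Cre can deplete a transcript from most accumbens shell D2 neurons, which it is meant to spare. Whether this fish line does anything similar has to be measured.

Therefore, hybridize the three genotypes together, set cutoffs on the two references, and count coded slides. Calculate s for rods and cones separately. Call the line selective only if rods approach zero while cones stay near one.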